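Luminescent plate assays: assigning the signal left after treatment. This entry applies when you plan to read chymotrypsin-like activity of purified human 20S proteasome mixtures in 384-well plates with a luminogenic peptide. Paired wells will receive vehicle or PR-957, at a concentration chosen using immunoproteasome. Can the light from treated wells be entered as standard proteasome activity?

Light comes from every particle still cleaving peptide. The β1–β2–β5i intermediate requires more PR-957 for full inhibition than the other β5i subtypes, so treated wells may include its signal too.

Titrate purified intermediate, immunoproteasome and standard proteasome with your luminogenic substrate. If your concentration leaves the intermediate active, a higher one is worth an attempt, such as 1 µM for 30 minutes at 37°C. Watch the standard wells, because high doses inhibit β5. Use a concentration that darkens the intermediate wells without dimming the standard ones. Failing that, measure β5i with an activity probe.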